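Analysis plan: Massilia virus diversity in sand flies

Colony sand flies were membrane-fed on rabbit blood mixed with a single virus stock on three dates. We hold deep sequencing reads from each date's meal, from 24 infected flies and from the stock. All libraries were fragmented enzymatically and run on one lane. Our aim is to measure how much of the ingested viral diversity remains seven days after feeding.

The meals will be validated before serving as baselines. RNA from blood can carry a batch-specific excess of rare G>U calls that inflates diversity several-fold. The suspected cause, guanine oxidation, precedes library preparation, so enzymatic fragmentation and a shared lane offer no protection. Evidence is limited and comes from mosquito work, so our own spectra will decide whether we correct.

1. We will call variants per sample at matched depth, keeping rare calls.
2. We will tabulate all twelve substitution types in genome orientation, keeping G>U apart from C>A. Each X>Y rate will be Y bases at consensus X sites divided by total depth there.
3. The deciding comparison will be among meals, flies and stock. Rare, scattered G>U enriched only in meals will suggest damage, whereas an excess everywhere will suggest a shared cause. Comparable spectra will need no correction.
4. Any affected meal will be replaced as baseline by an unaffected meal or the stock.
5. We will report mean per-site diversity (1 − Σp², where p is allele frequency) with and without G>U for every sample, checking whether meals converge and differences from flies persist.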